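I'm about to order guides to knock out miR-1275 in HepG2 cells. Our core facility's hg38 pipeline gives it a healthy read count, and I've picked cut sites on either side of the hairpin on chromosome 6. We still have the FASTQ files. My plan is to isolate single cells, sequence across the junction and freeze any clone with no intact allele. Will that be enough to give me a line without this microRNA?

It might be, but add a direct measurement of the mature RNA. Assemblies such as hg38 leave out most ribosomal DNA (rDNA), and both miR-1275 and miR-4466 have matches in transcribed parts of it. Your guides won't touch those copies. Chromosome 6 could still be the only meaningful supplier, and published findings conflict, so your own cells must decide.

Before ordering, run the mature sequence against T2T-CHM13 and treat each hit as a candidate. Don't use the whole hairpin, whose flanks may exist only on chromosome 6.

Next, return to the FASTQ files, because pipelines often discard ribosomal and multiply mapped reads. Keep both. For counting, combine your locus, housekeeping controls and one full rDNA repeat of roughly 45 kilobases with its intergenic spacer. Hundreds of copies collapse onto that repeat, so its pileup exaggerates output per copy.

Then examine transcription on the correct strand. PRO-cap gives starts and PRO-seq gives nascent 3′ ends. Look for boundaries fitting your RNA and for reads reaching into sequence that differs between candidates. The rDNA spacer promoter makes a 50-nucleotide transcript covering miR-1275. Should you pursue hits in the transcribed spacer, precursor signal will drown them, so switch to NET-seq with α-amanitin and rRNA depletion and seek repeatable peaks near 50 nucleotides with predicted hairpins. Verify boundaries in a different line. None of this proves mature RNA production.

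Finally, make the deletion and do the deciding experiment. Run mature miR-1275 RT-qPCR on sequenced clones, parental cells and a target-free synthetic RNA pool. The fraction left is mature output from elsewhere divided by total mature output, which you can estimate from the clone-to-parent ratio after background subtraction. Neither repeat counts nor Dicer or Microprocessor knockdown can replace this test. Label a clone negative only if it reads at blank level while the parent is clearly positive.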